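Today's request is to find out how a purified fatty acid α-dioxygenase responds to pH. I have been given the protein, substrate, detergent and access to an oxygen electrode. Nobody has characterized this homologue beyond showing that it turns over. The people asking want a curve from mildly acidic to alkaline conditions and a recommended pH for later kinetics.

My instinct is to mix one wide-range buffer, but then anything that inhibits will follow me along the entire curve. With α-dioxygenases, phosphate is a likely offender, as are Good's buffers such as PIPES, HEPES and MOPS. Their effect could change with pH, so even relative activities might show an optimum that I had manufactured. All the later kinetics would inherit that mistake.

I'll therefore begin with three separate systems at 0.1 M. Acetate gives me pH 6, Tris–HCl takes me from 7 to 9, and glycine–NaOH covers 9 to 10. I'll set their pH at assay temperature, keep substrate and detergent fixed, and check for drift after reactions.

The overlap is my control. If initial rates at pH 9 differ between Tris and glycine, I have a buffer effect, and I must keep both series visible. Any tight peak will need reproducing in a different buffer.

I am extrapolating from a small number of enzymes, and nobody knows the mechanism. A mixture could still earn its place, provided it gives the same rates as the single buffers at every pH.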